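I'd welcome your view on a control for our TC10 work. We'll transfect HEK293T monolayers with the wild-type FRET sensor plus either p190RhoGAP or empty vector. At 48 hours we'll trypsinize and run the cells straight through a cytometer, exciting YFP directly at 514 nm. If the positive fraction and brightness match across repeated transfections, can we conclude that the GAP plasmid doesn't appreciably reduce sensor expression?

You will be disturbing live cells moments before measuring them, which can shift anything that responds quickly. Just sealing a pipette onto a cultured neuron, for example, makes some neighbours more excitable for minutes. Here, trypsinization can take the sensor from nearly fully active to baseline, so GAP activity needs attached cells, while suspensions suit GEF screens.

Your sensor may well switch off, but that could mislead you only if your readout depended on its activity. Directly excited YFP bypasses energy transfer from CFP and reports how much sensor is present, whether on or off.

So yes, matching values would support comparable expression, within the precision of your replicates. Trypsinize as planned, gate on single cells, and set the YFP threshold with untransfected cells.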